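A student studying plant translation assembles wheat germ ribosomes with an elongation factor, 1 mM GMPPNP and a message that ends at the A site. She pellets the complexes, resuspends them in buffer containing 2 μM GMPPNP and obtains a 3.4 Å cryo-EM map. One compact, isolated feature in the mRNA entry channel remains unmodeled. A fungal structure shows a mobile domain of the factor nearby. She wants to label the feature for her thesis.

**1. Which candidate should she test first?**

She should try GMPPNP, even if the factor already holds one. Her short message leaves stacking surfaces and basic residues free to bind a nucleotide. The fungal domain may not be conserved, and a domain would be many times larger and show secondary structure.

**2. Why does the 500-fold dilution not exclude it?**

Pellets retain liquid. The real concentration is about C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. If f were 0.03, she would have 32 μM. Without a measured affinity, she cannot call that too little.

**3. How should she test and report it?**

She should compare its size with a nucleotide in her map, then fit GMPPNP, seeking a stacked base and phosphates near basic residues or magnesium. She should compare other additives and ions, refining against one half-map and checking against the other. If GMPPNP holds, she reports a probable artifact of assembly at 1 mM, with no mechanism attached. Ambiguous density stays unmodeled. Evidence for such retention is thin, and omitting or replacing GMPPNP tests it directly.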